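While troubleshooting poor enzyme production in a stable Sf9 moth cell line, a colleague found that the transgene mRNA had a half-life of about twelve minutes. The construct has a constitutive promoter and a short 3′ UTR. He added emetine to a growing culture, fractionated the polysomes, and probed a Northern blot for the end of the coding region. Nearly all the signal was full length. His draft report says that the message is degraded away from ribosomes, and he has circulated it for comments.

Repeat the experiment with transcription stopped for about one half-life before emetine is added. In the original culture, new transcripts continually replaced those being destroyed, so full-length RNA would dominate even if decay occurred on ribosomes. A brief shutoff lets existing transcripts enter decay without replacement and raises the proportion of fragments.

1. Split the culture three ways. Give one flask actinomycin D at 5 µg/mL for twelve minutes, give another the same dose for six minutes, and leave the third without it. Avoid a long wait, since the full-length fraction falls roughly as 2^(−t/12), with t in minutes. Twelve minutes costs half, but 48 costs about 94%.
2. Add emetine to all three at 100 µg/mL, leaving the actinomycin D in place. Harvest ten minutes later.
3. Lyse in hypotonic buffer containing 0.2% Triton X-100, clear the extracts, and run 15–40% sucrose gradients. Confirm that the shutoff has not changed the polysome absorbance profile.
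4. Hybridize separately with probes for the 5′ and 3′ parts of the coding region. Decay following ribosomes from the 5′ end gives shortened polysomal species detected only by the 3′ probe.
5. Choose the condition with the highest ratio of fragments to intact RNA that still gives a readable blot.
6. Repeat that condition with harringtonine at 2 µg/mL for five minutes instead of emetine. The mRNA should shift to lighter fractions if its position reflects active translation.

The three flasks matter because the enrichment is known only qualitatively, chiefly from one Drosophila reporter, and moth cells may need different timing. His short UTR should help separate fragments from intact RNA. Any fragments he finds will have been deliberately enriched, so their intensity cannot supply a decay rate or steady-state level. For now, the report should leave the site of decay unresolved.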